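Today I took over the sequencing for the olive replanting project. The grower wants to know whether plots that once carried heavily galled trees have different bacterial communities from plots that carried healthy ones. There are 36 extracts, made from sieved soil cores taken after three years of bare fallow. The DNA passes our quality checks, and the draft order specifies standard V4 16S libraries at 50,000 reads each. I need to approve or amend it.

Is there any reason to change the order? The trouble I associate with olive and with galls is that organelle rRNA genes crowd bacteria out of the library. That happens when the extracted material is itself plant, such as wood or the inside of a gall. The remedy there begins with a trial run of chloroplast-discriminating V5–V7 primers and size selection, followed by host-matched, C3-capped blockers in the first PCR if plant reads persist. It does not work equally well for everyone and needs verifying in each tissue.

These extracts, though, come from sieved soil that has been bare for three years. The trees are only part of the plots' history. The DNA will be largely microbial, and the odd plastid read from algae or debris can be filtered out at little cost. Custom oligos would buy me nothing.

I am approving V4 as drafted, with an extraction blank and one protocol across all plots. After routine classification and filtering, I will inspect rarefaction curves and compare the two plot histories, treating the plot as the unit of replication.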